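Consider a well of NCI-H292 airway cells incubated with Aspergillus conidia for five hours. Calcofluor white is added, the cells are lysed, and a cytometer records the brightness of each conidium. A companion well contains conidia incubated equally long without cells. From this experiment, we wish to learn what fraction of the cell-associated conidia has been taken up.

The usual calculation equates dim with internal, but external conidia in epithelial coculture can also be dim.

Let f be the internal fraction and q the probability that an external conidium falls below the gate. If all internal conidia escape staining, the dim fraction is

D = f + (1 − f)q.

Therefore f = (D − q) / (1 − q), which requires knowing q in coculture. The companion well supplies q without cells, which may be far smaller. As the true q approaches one, D approaches one even with no uptake. Because q is unknown for this system, we need an observation independent of dye access.

Position provides it. Prelabel the conidia, coculture, fix, and mark membranes with fluorescent wheat germ agglutinin (5 µg/mL, 30 minutes). Record confocal z-stacks spanning the cells. In orthogonal views, count fully enclosed conidia as I and surface-bound conidia as S. Then

percent internalized = 100 × I / (I + S).

Score 100–200 conidia per well, using three wells in each of three independent experiments. The unknown q no longer enters the estimate.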